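A microscopist would naturally assume that PP7 coat protein, which grips an RNA hairpin tightly in a tube, stays bound for minutes in a cell. It actually leaves within seconds, and nobody knows why. Widely spaced frames therefore miss most binding events. A schedule built on an assumed duration can hide the very thing being measured.

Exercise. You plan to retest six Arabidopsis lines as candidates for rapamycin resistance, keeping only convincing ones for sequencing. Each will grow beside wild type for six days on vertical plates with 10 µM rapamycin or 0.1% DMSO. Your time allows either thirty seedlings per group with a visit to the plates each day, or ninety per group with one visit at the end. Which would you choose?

Solution. One closing visit presumes that the effect lasts throughout, and will undercount it if it doesn't. Six unobserved days resemble the gap between frames, and the period of inhibition resembles a binding event. The likeness is only one of timing. PP7 keeps returning, so fast imaging can begin later, whereas roots must be followed from transfer.

Inhibition of wild type by 10 µM rapamycin can lapse within one or two days, possibly as the compound precipitates. By day six, sensitive plants may thus be hard to tell from resistant ones, and you could sequence the wrong lines.

Take thirty seedlings, and mark their tips at transfer and on every visit. Divide each line's mean daily growth on drug by its DMSO value for that day. Keep candidates whose ratios stay near one during the days when wild type is clearly inhibited.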